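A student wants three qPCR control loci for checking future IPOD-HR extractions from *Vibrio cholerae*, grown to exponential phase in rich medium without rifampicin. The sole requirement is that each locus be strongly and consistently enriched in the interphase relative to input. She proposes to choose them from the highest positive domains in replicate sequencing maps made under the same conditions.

**1. When does looking only at positive domains give an incomplete answer?**

It does so when the aim is to find silenced regions. *V. cholerae* provides an example: in a strain grown like hers, some inactive, AT-rich stretches that overlap H-NS sites are depleted from the interphase. A survey of silencing therefore needs domains of both signs, with the negative ones checked for repeatable depletion before polymerase subtraction, adequate input and low polymerase.

**2. Does that affect her choice?**

No. Her controls are defined by enrichment in the interphase, and she is making no claim about where silencing occurs. A depleted region could not meet that requirement, whatever is bound to it. Searching only above zero loses no eligible locus.

**3. How should she pick the three?**

She should rank positive domains by their interphase-to-input ratio without polymerase subtraction, since that corresponds to what qPCR will measure. She should then favour those that agree across replicates and contain unique sequence for primers. She can go ahead with the top three that amplify efficiently and specifically.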